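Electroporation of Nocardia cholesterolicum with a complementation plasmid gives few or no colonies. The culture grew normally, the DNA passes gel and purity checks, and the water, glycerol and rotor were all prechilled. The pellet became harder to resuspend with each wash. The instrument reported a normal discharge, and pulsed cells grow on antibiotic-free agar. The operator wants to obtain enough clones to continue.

The usual first response is to raise the voltage or keep everything even colder. Neither deals with the stubborn pellet. Ice-cold washes can make this species clump heavily, probably limiting contact with plasmid and exposing cells unevenly to the discharge. Growth without antibiotic offers little reassurance, as one survivor lets a clump form a colony.

Make a fresh batch with room-temperature wash solutions. Collect the cells at 15 °C with no prior icing, using 2,400 × g for 10 minutes. Wash three times with deionized water, then once with 10% glycerol, checking for persistent lumps each time. Suspend the cells from 100 mL of culture in 0.75 mL of 10% glycerol. Only now move them to ice, and electroporate without delay at your previous settings.

Expect less clumping and more transformants, although the size and cause of the benefit are not firmly established. To confirm it, divide cultures between the two wash temperatures while holding final density and chilling constant. Compare their microscopic appearance and their colonies per microgram, corrected for the fraction plated.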